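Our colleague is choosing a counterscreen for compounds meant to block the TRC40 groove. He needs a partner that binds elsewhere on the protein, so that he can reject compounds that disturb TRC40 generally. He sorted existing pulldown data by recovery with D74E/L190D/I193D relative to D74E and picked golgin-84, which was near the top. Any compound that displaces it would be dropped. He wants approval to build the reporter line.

Hold off on the reporter until each candidate has been tested against the opposite-charge mutant, D74E/L190K/I193K. His ranking assumes that aspartates abolish groove binding, but they can change its selectivity. They exclude ordinary clients while keeping or enriching golgins with a central histidine in the membrane anchor. Golgin-84 is one of these, and lysines weaken its binding. It probably uses the groove, so his counterscreen could reject the very compounds he wants.

He should begin by annotating the anchors. An average Kyte–Doolittle value of about 2.05 or more makes trapping likelier, although exceptions occur. Central histidines should be marked separately as predicting aspartate retention, whereas central lysines and arginines are untested. A backup pathway is no reason to pick a candidate, because Sec61β reaches its membrane without TRC40 yet needs the groove to be trapped.

Next, he should run empty vector, wild type, D74E and both triple mutants side by side, using ultracentrifuged cytosol with no detergent or crosslinker. For each partner, he should calculate (partner/bait in the mutant) divided by (partner/bait in D74E). Both rises and falls need blot confirmation, as mass spectrometry can show only modest differences for real clients.

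Partners lost with aspartates are ordinary groove binders and would suit the primary screen. Those lost only with lysines are probably charge-sensitive groove binders and are unsuitable for the counterscreen. Those kept by both, such as CASP, are the ones to pursue, although another binding mode is only suggested.

He should then look for diffuse staining that washes out with digitonin, confirming a cytosolic pool. Measuring protein levels after combined TRC40 and WRB depletion will separately show whether the candidate depends on the pathway.

Finally, he should mutate the histidine to test its contribution. The electrostatic account comes from a handful of related proteins under bait overexpression, so the counterscreen should initially flag compounds for follow-up without eliminating them.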